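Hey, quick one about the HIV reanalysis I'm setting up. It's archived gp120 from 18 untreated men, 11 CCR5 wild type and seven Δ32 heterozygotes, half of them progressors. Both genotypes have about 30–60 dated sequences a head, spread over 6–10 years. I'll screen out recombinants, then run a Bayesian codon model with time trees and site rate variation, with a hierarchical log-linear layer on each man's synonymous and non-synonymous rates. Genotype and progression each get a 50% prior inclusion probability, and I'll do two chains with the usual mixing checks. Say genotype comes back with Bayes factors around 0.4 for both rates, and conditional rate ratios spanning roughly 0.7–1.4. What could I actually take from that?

With prior odds of one, a Bayes factor of 0.4 gives a posterior inclusion probability of about 0.29. The data would favour no genotype effect by 2.5 to one, which is weak evidence.

Uneven sampling could distort this, because short spans give poorly determined and sometimes inflated rates. To hide a real effect, though, sampling would have to differ systematically by genotype. Both groups have 30–60 sequences over 6–10 years, ample for measurable gp120 divergence, and the hierarchical model carries each man's uncertainty. That concern is unlikely to change the reading.

The Bayes factor also depends on the prior for effect size, since a very diffuse prior favours exclusion. A few-fold change would shift the verbal label, so the prior should be reported and the conditional intervals given more weight. Those intervals properly describe the effect when genotype is included, without being pulled towards one by the excluded samples.

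The supportable conclusion is that these men show no detectable association between Δ32 heterozygosity and either synonymous or non-synonymous gp120 substitution rate, allowing for progression. Large differences, such as a halving or doubling, are disfavoured, while rates up to about 30% lower or 40% higher remain compatible with the data. With seven heterozygotes against eleven wild types, that is a useful bound on the average effect, but it does not establish equivalence or exclude differences in selection at individual sites.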